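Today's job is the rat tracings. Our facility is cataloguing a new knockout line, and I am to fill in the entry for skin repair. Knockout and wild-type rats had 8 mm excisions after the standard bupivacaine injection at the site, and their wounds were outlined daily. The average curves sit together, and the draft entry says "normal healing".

I cannot approve that wording yet. Local bupivacaine can delay early closure for days and flatten a true genotype difference, although both groups get it and finish on time. That evidence comes from mice and is inconsistent, so I should test it in rats. I will request both genotypes randomised to saline or bupivacaine, all with other vet-approved pain relief, and compare fractional areas over days 0–5. Slower wild types and a narrower gap with the drug would indicate masking. Meanwhile, I will enter "unresolved, tested only under bupivacaine".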